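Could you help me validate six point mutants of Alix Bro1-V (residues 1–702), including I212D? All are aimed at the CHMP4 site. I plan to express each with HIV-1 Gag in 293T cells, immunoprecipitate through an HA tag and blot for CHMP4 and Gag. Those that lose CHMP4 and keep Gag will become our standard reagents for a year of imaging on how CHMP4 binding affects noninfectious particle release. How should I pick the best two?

Expand the Gag screen before you pick. Bro1-V holds both nucleocapsid (NC) and p6, so a mutant could lose one contact and still pass. I212D is a particular worry. It fails to recover p6-deleted Gag, judging by blots that weren't quantified, yet anecdotally it recovers the full-length protein. Whether your other five do this is unknown.

1. Use the very constructs you will image. Isolated Bro1 is no substitute, since it binds Gag even with I212D.
2. Run wild type and all six mutants together against intact Gag, Gag without p6 and Gag without NC.
3. Match the inputs, and confirm that each mutant is expressed about as well as wild type.
4. Require wild type to recover all three Gag forms before you score the mutants.

Any mutant that drops a deletion form has a second binding defect, direct or indirect, and would confound your imaging. Choose your two from those that lose CHMP4 but match wild type on every Gag form. If none qualifies, make more candidates before booking the microscope.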